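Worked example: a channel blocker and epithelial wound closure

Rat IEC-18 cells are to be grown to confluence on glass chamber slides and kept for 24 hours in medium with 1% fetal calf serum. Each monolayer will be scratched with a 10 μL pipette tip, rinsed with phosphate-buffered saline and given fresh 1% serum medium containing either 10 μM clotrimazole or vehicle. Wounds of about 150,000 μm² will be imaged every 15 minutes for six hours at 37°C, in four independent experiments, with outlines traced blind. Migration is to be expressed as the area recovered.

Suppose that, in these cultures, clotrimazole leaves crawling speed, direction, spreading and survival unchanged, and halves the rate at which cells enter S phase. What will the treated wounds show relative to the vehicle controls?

Over a few hours, a scratch closes mainly because cells at its edges spread and crawl into the gap. Clotrimazole leaves those behaviours and survival unchanged, so the natural prediction is that treated and control wounds will recover the same area.

Area recovered can also reflect cell division, however, so could halving entry into S phase slow closure and masquerade as a migration defect? For that to happen, the drug would have to change the number of cells appreciably within the six hours of imaging.

The timing prevents this. A cell entering S phase must replicate its DNA and pass through G2 and mitosis before it becomes two cells, which takes roughly ten hours or more. The drug is added only after scratching, so cells that divide during the recording were already past S-phase entry when it arrived, and they will divide in both groups. The cells it holds back would not have divided until after the last image. Moreover, confluence and a day in 1% serum leave relatively few cells cycling in the first place. A difference in cell number could matter over one or two days, but has no time to develop here.

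The treated wounds will therefore close at essentially the same rate as the vehicle controls, with overlapping time courses and the same area recovered at six hours, within experimental variation.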